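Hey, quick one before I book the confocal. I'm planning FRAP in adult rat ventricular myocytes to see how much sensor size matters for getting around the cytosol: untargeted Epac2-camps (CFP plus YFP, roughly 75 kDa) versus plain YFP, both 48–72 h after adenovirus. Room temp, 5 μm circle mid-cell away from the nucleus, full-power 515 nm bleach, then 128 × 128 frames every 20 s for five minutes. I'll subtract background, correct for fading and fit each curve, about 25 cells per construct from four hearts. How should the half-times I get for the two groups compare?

FRAP measures how quickly unbleached molecules refill the bleached spot, so your frames have to be much faster than that refilling. For a circle, the half-time is roughly 0.22 × radius²/D. With a 2.5 μm radius and a rough diffusion coefficient of 2–20 μm²/s for soluble proteins in a myocyte, that gives about 0.07–0.7 s.

At one frame every 20 s, both constructs will have essentially finished recovering by your second post-bleach image. You'll get a step and a plateau, and the fits will either fail or return similar half-times set by the frame interval. More cells won't fix that. The sensor probably is slower, by about 1.4-fold from mass alone and perhaps more given its shape and the myofilament lattice, but this schedule would hide the difference.

Crop the field and image every 10–20 ms if you can, or use line scans, for about 10–20 s, then add a few slower frames to establish the plateau. Keep the bleach to a few tens of milliseconds, since molecules exchange during a long pulse, and measure the actual bleached width in the first frame. If the scanner can't manage that, enlarge the spot, as doubling its diameter roughly quadruples the half-time. Try a few YFP cells first and check that you have several points before half recovery, then use the same settings for both groups.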